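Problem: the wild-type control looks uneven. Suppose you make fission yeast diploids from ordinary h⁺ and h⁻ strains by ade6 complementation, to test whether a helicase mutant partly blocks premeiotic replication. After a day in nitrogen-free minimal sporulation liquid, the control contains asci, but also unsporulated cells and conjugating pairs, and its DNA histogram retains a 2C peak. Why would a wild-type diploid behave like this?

Wild-type diploids made this way can give mixed populations. Some cells fail to express both mating types, some mate, and others respond asynchronously. Selection at ade6 does not enforce heterozygosity at mat1. Switching or mitotic recombination there is the likely explanation for the first two groups, although haploids from premature meiosis could contribute. How common these cells are isn't established.

The histogram cannot separate blocked cells from those that never entered meiosis, or replicated cells from fused pairs.

For a quick answer about arrest versus replication, add fluorescent map3 and mam1 promoter reporters to fresh diploids and gate on small, double-positive cells.

A partial block calls for new strains. Use P and M parents carrying the nonswitching H1Δ17 mutation, each linked to a different antibiotic marker. Mate them on malt extract, streak the next day onto yeast extract with both antibiotics, and pick double-resistant clones. Keep both features, since the selection may supply part of the benefit. Otherwise wild-type clones do not mate and sporulate within 24 hours of starvation, though not necessarily in step. Rebuild both control and mutant before measuring the block.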